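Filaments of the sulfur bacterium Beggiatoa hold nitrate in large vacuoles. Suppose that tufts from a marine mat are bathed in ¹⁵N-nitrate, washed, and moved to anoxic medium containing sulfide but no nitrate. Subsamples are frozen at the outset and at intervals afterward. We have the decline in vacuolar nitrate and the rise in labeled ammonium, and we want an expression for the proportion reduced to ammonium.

Measure the labeled fraction of the vacuolar nitrate at the outset, and divide the labeled ammonium by it. The reason follows from how the pool forms.

Let U be the native nitrate remaining and T the tracer taken up, with enrichment e. Neglecting natural abundance, the labeled fraction is

f = eT / (T + U).

Washing leaves U untouched, and starvation may not exhaust it, so knowing e does not give f.

Now let the filaments consume an amount D, sending a proportion Y to ammonium. Chemical analysis registers all of D, but the gain in excess ¹⁵N-ammonium is only

P = f × Y × D.

The obvious ratio P/D therefore equals fY. If U equals T, about half the ammonium produced goes uncounted. Rearranging gives

Y = P / (f × D).

Obtain f as ¹⁵N-nitrate over total nitrate in three or more washed starting samples per batch, and carry its error into Y. The derivation treats f as constant, so measure it repeatedly if outside nitrate could enter.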